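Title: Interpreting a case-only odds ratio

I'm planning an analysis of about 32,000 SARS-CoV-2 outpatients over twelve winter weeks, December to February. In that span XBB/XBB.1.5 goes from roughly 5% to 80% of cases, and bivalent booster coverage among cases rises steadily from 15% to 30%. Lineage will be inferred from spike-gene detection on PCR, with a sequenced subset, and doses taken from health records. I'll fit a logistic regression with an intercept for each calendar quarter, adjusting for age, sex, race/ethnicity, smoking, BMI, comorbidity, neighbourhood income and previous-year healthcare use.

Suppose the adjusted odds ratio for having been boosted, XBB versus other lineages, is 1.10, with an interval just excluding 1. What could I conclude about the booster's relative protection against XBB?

The obvious reading is that the booster protects slightly less well against XBB. In a case-only design, the odds ratio estimates the ratio of the two relative risks, so 1.10 would mean, for example, that 50% protection against other lineages falls to 45% against XBB.

That requires comparing cases that arose at about the same time. XBB cases come later, when more people have been boosted, so the calendar alone can link lineage to vaccination. With weekly intercepts, this would hardly matter, because coverage moves little more than one percentage point within a week. Your quarterly intercepts, however, divide the study into just two blocks, December and January–February, and most of the lineage replacement happens inside the second.

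We can roughly size the resulting bias. Over those last eight weeks, a logistic rise would take XBB from about 20% to 80% of cases, so the average XBB case would occur nearly two weeks later than the average non-XBB case. That delay corresponds to about 2.5 percentage points of coverage, or around 26.5% versus 24%. This gives an odds ratio of roughly 1.14 even if lineage and boosting are unrelated on any given day. December has less bias but contributes few XBB cases, so the pooled artefact would still be around 1.1, as large as your whole effect and in the same direction.

Your other covariates will not remove this trend, and the narrow interval reflects only sampling error. Refit with an intercept for each testing week or a flexible spline of testing date. I would expect the estimate to move close to 1, and its new interval would show how large a difference remains plausible.

As it stands, you cannot conclude that the booster protects less well against XBB, because calendar time alone could produce your 1.10.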